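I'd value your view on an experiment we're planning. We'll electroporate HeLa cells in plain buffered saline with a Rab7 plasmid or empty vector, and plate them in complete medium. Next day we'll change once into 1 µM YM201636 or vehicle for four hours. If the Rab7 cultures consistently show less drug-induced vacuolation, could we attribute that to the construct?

Stress from the pulse is the obvious objection, but your empty-vector cells are pulsed too.

A blunted response soon after DNA delivery makes me ask whether something left from delivery has reduced the available drug, since underdosing imitates resistance. YM201636 can come out of solution with transfection reagents, and a few vacuoles won't reveal the shortfall. That is why cells exposed to those reagents should be washed three or more times with complete medium. Your DNA enters by an electrical pulse in saline, so there is no such reagent for the drug to encounter.

Keep your single change, dosing both groups from one batch of drug medium and comparing each with its own vehicle control. A reproducible difference would support the conclusion that the Rab7 construct reduces vacuolation at this dose and time.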